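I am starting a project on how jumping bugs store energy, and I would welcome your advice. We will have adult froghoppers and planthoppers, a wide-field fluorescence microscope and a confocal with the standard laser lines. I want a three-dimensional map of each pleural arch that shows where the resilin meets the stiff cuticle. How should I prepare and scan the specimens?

Most people would switch on the 405 nm laser and call whatever is blue resilin. In these arches, the chitinous cuticle is bright enough in blue to serve as its own channel, so that rule would misplace the very boundary you want.

Give the resilin a label. Digest away the muscle with hyaluronidase/trypsin (0.5 mg/ml, five hours, 37°C), and take a wide-field ultraviolet picture for reference. Next comes the essential step, an overnight stain in 0.01 mg/ml Acridine Orange dissolved in PBS with 1% Triton X-100. Dehydrate with ethanol and mount in methyl salicylate.

For resilin, excite the dye at 488 nm and gather 520–580 nm. For cuticle, excite at 405 nm and gather 410–465 nm. Run an unstained arch through the same mounting and scanning, and make sure your stained region is much brighter and agrees with the reference picture.

Then draw the boundary at the edge of the Acridine Orange signal, and map the blue beyond it as cuticle.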